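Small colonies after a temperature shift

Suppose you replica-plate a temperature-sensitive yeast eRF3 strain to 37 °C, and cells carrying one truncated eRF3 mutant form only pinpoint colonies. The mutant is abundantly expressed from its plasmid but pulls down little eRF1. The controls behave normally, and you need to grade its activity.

This host can make weak binders seem less active than they are after depletion. Possible causes include competition from inactivated eRF3 and a heat-sensitive mutant. Reports are sparse and labs disagree, so verify the grade yourself.

Shut off or delete the resident gene, and blot to show that its product is absent. Compare hosts at 37 °C, and grow the new host at 30 °C too. For self-assembling proteins, also recheck large colonies, since resident subunits can hide faults. Report rescue by cooling alone as heat sensitivity. Otherwise, grade the mutant without resident protein.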